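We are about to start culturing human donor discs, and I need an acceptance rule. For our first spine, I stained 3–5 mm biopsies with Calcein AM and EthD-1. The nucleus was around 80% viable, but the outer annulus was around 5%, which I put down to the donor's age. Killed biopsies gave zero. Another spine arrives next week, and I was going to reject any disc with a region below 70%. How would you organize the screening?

That rule could discard good discs. Calcein AM seems to enter dense annulus poorly, even in small biopsies, whereas EthD-1 still finds the dead cells. A region with about 90% survival can thus score in single digits. Zero in killed tissue says nothing about whether living cells are detectable.

First, secure the freshest healthy tissue available as a live control for each region. A fresh bovine disc checks your handling, although it cannot validate human tissue.

Next, split the biopsies. Stain half directly, and give half 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C beforehand. For both, use 6.3 µM Calcein AM and 0.8 µM EthD-1 in serum-free DMEM for 1 hour at 37°C, protected from light. Wash twice, image immediately and score 100 × green/(green + red) across at least three fields.

Split killed tissue likewise, to check that digestion does not remove red cells.

Apply a cutoff only when every live control region exceeds roughly 85% and killed controls stay near zero. The recipe has only modest bovine evidence behind it, so this validation is essential.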